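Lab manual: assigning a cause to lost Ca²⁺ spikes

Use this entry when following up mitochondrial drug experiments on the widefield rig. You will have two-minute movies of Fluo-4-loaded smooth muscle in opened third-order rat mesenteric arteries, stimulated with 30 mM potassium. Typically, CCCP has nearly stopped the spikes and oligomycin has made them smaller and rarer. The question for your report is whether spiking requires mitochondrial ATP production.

1. Give every treatment an antioxidant counterpart. Apply vehicle, oligomycin (1 µM for 20 minutes) or CCCP (1 µM), either alone or with 10 µM MitoTEMPO. This is the essential step, because a blocked synthase promotes reactive oxygen species (ROS), whose suppression of spikes can pass for ATP shortage.
2. Track total ROS and superoxide together, since the latter alone may show nothing. Validate the probes by raising the signal with pyocyanin and lowering it with N-acetylcysteine.
3. Divide F/F₀ by an asymmetric least squares baseline, so that sustained influx does not distort spike measurements.
4. Express inhibition as 1 − after/before, averaged per rat because its cells are not independent. Compare unpaired groups with and without MitoTEMPO using Welch's test.
5. Read protection against oligomycin alone as evidence that ROS contribute. CCCP then probably works by depolarizing mitochondria, so confirm depolarization with TMRE.
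6. If spikes stay suppressed, verify that MitoTEMPO worked and measure ATP, because failed rescue does not prove depletion.
7. Report how much protection you actually obtain, since the evidence is thin and differs among laboratories.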